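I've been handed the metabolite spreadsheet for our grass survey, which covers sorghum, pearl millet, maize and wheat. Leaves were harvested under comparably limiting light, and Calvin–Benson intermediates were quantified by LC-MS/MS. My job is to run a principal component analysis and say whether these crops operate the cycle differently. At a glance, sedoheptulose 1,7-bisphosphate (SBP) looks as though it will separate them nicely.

A quick plot could separate these grasses by material that isn't in the cycle at all. In maize, most apparent SBP can remain unlabelled in ¹³CO₂, suggesting an idle pool or another compound that the instrument cannot distinguish. Calibration wouldn't catch either. I don't know how our other grasses behave, so I can't apply one factor to all four.

Today I'll run the analysis with SBP and again without it. For carbon shares, each amount times its carbon number divided by the sum of those products, I must also remove SBP from the denominator, or it will distort everything else. I'll trust only groupings that appear both ways. Switching to chlorophyll or protein normalisation won't remove the extra signal.

If the story depends on SBP, I need an hour-long ¹³CO₂ time course for each species under growth conditions. Provided neighbouring intermediates label well, I'll estimate the active fraction as 1 − m₀, with m₀ the unlabelled fraction at plateau after natural-abundance correction. That assumes complete turnover of the active pool and none of the remainder, so I'll show raw and adjusted values together.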